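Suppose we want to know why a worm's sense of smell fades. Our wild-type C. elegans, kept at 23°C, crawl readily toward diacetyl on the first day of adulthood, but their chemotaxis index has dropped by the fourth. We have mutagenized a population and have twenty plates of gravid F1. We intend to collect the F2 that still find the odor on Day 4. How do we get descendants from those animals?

You will say to add males, and you should, because the hermaphrodites have spent nearly all their own sperm. But you can get more offspring by also doing something four days earlier: give them FUdR for one day. You know this DNA synthesis inhibitor as the drug that prevents hatching, which is why people planning a cross avoid it. Given briefly and then removed, however, it can raise late fertility after mating.

Bleach the F1, plate the eggs without drug, and start the clock. Apply 25 µM FUdR at hour 48. At hour 72, wash the animals onto seeded plates with no drug. Underline that withdrawal. At hour 144, run a 30-minute assay with 0.01% diacetyl, leaving out azide, and pool the responders with unmutagenized Day 1 males. Repeat with their F2 to enrich recessive mutations.

This rests on little evidence, and nobody has established why it works. Before committing, count live offspring from Day 4 wild type with and without the pulse, both mated and unmated, and size your collection accordingly.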